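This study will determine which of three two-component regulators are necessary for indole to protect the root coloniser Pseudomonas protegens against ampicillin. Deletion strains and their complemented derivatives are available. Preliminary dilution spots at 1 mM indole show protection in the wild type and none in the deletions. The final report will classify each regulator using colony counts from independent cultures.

Classification will rest on each strain's indole response curve, because a deletion that merely shifts the protective concentration could appear essential at 1 mM.

Ampicillin will be set per strain to give similarly strong inhibition. That dose and an antibiotic-free control will be crossed with 0, 0.1, 0.25, 0.5 and 1 mM indole, enclosed by concentration and read at 24 hours. Unprotected strains will also receive 0.05 mM, 2 mM where tolerated, and neighbouring ampicillin doses.

The outcome will be P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)], with N denoting viable count at ampicillin dose a and indole dose i. Blank spots will be treated as detection limits, and inhibitory indole doses will be flagged. Scattered survivors will be regrown without either compound and retested for stable resistance.

Reproducible protection at any concentration will exclude strict necessity. Peak displacement will suggest altered dose requirements, and reduced height will suggest a contribution. Necessity within the tolerated range tested will require a flat curve rescued by complementation. No direction of shift will be assumed, since existing evidence is qualitative and largely from P. aeruginosa.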